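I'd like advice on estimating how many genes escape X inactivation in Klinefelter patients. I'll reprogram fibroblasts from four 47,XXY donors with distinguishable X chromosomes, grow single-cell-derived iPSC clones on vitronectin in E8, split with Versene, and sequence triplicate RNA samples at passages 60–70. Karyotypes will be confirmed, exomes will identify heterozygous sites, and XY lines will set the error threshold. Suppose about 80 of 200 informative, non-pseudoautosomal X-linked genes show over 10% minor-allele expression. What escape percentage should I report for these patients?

I get 40% from 80 of 200, against the usual rough figure of 15–25% for human escape, or 30–50 genes here. I need to account for some 30–50 extra genes.

Could they be noise? Sequencing errors of roughly 0.1–1% are far below a 10% cutoff at reasonable depth, and the XY lines should expose recurrent artefacts, so I doubt it.

Time in culture worries me much more. At roughly four or five days per passage, these cells will have grown for eight to twelve months. Primed human iPSCs in conditions such as E8 commonly lose XIST within the first few tens of passages, after which parts of the inactive X reactivate. This erosion is heritable and can take over a culture. Reactivating only 20–30% of the normally silent genes would supply my entire excess, which is quite plausible by passage 60. The karyotype would remain 47,XXY, the triplicates would agree, and the XY controls have no inactive X to reveal the problem.

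I wouldn't report a patient escape percentage from these data. I'd report 40% biallelic expression in late-passage iPSCs, most likely true escape plus substantial erosion, which can't be reliably subtracted afterwards. For an escape estimate, I'd sequence early-passage clones with XIST clouds and H3K27me3 foci confirmed in nearly all cells, or preferably use clonal donor fibroblasts or allele-resolved single-cell RNA-seq. I'd expect something nearer 15–25%, specific to the cell type measured.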